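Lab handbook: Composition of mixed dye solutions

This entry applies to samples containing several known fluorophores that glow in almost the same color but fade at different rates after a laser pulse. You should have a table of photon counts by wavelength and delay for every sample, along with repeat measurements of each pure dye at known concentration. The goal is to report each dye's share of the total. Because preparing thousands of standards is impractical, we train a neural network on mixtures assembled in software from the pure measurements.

Nearly matching spectra mean that the dependable contrast lies in the decays. Scaling a whole table by one factor leaves small spectral differences for the network to learn. Real solutions depart slightly from summed references, and those departures can be misread as large changes in composition. Steps 5 and 6 therefore matter most.

1. Record references in the sample's solvent at matched exposure, because solvent affects both brightness and lifetime.
2. Subtract background and crop each decay from its peak to give a common starting point. For lifetimes of 2–4 ns, use a 10 ns window with 100 ps and 1 nm bins.
3. Divide each reference by its concentration to obtain P_k. This retains relative brightness, so the labels will be concentration fractions.
4. Build M = Σ f_k P_k for fractions f_k covering all compositions, varying the replicates. Do this before scaling channels, or the labels will be wrong.
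5. Remove dim channels with one fixed mask, since scaling would magnify their noise. Cut where fitted lifetimes begin to scatter widely between replicates.
6. In every matrix, fit a smooth polynomial A(λ) through the channel maxima and calculate X(λ,t) = M(λ,t)/A(λ). All decays now start near 1, so the network must work from their shapes.
7. Flatten X and train. Mask, scale and flatten real samples identically so that the inputs are comparable.
8. Test both scalings on real mixtures of known composition, watching for components that disappear. Synthetic tests cannot expose this fault. Overlay real and synthetic spectra and per-channel lifetimes to see which agree, and cross-check with brightness-corrected lifetime phasors.

Evidence for this default is limited, so rely on step 8 for your accuracy. Retain spectral information for dyes with clearly different spectra or similar lifetimes.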